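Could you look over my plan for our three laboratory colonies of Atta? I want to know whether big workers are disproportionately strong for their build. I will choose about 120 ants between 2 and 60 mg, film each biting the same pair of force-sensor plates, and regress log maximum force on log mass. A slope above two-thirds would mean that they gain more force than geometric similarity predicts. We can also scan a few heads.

Take the mandible opening angle from every video, because force depends on it. In at least one leaf-cutter species, bigger workers tend to bite the plates at narrower angles, so a raw slope mixes size with posture.

Standardise for sensor misalignment, sensor leverage and bite position. Use your scans to model the fraction of peak force available at each angle, divide each reading by its fraction, and repeat the regression.

The important choice is where that curve peaks. Fit three versions: one optimum angle for everyone, one per size class, and one for everyone with muscle stress or curve shape varying by size. Separate optima can add roughly 0.05 to an uncorrected slope, but nobody has established that the optimum really moves with size.

Test each version on bites left out of the fitting. If the slopes agree, or one version predicts clearly better and peaks within your filmed angles, quote the simplest best predictor. Otherwise quote the range, and call big workers disproportionately strong only if all of it lies convincingly above two-thirds.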